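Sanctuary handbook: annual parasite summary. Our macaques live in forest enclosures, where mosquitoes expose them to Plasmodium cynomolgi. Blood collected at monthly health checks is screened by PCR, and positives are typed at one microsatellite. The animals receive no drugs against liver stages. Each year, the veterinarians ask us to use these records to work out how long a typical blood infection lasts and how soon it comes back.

1. Fit infection histories by MCMC with acquisition, Weibull duration, detection, relapse and liver-clearance terms, because this parasite forms hypnozoites. Include any treatments, and base the detection prior on samples taken about a day apart, since true status rarely changes overnight.

2. Do not pass on the output as an estimate with equal room for error on each side. With one marker, a persistent infection resembles a chain of brief relapsing ones. Fits tend to choose the chain, understating both duration and time to relapse.

3. Generate artificial records with known means reaching several times the fitted value, across different shapes, detectabilities and relapse rates. Refit without altering the priors. Any mean that reproduces your result remains a candidate. This step is essential because the bias is known from one type of vivax model, and its size here is uncertain.

4. Tally consecutive positives and refit with relapse switched off. Mostly lone positives and a similarly short mean support brief infections, although missed detections also break up runs.

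5. Unless step 3 recovers long durations, write "probably at least this long on average, and possibly much longer." Add that relapses are probably rarer than fitted, so that nobody assumes rapid clearance.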